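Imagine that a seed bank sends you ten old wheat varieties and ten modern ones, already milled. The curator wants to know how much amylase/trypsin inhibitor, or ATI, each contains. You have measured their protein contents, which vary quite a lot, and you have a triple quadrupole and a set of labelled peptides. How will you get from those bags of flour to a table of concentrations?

Most of you would reach for hot 50% propanol with Tris and DTT, then precipitate with acetone. It dissolves gluten and recovers nearly all the protein, so surely it gives the most ATI. In fact, you should expect more from a mild salt solution. ATIs make up only a few percent of the protein, and your protein assay will hardly notice some going missing. The dimeric inhibitors 0.19 and 0.53 suffer particularly, as does the amylase/subtilisin inhibitor WASI. You might hope that extra CM proteins would compensate, but CM2, CM16 and CM17 come out about the same. Nor will your standards rescue you, since they correct ion suppression and never go through extraction.

So weigh out 50 mg of flour. Add 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8, extract for half an hour at room temperature, collect the supernatant, and repeat. Dry the two together under vacuum. Redissolve in one part Tris, pH 8.5, to one part 1-propanol, and add your labelled peptides. Now reduce, alkylate, dry again and digest with trypsin overnight.

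Check your peptides by hand, because wheat databases are full of duplicates, and 0.19 and 0.53 are about 94% identical. If your calibration is absolute, shared moles minus 0.53-specific moles gives you 0.19. If it is relative, each needs its own peptide. Include durum, where a strong 0.19 or CM1 signal warns of misidentification. Then nanomoles in the entire extract, times kilodaltons, over milligrams of flour, gives milligrams per gram. For these varieties, express it per total protein as well.

Should you take my word on the solvent? The evidence across laboratories is mixed, so try both on replicates of a few old and modern flours, and compare each inhibitor. Look for missing material in the acetone supernatant and the re-extracted residue. Then treat all twenty identically, without claiming complete recovery.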